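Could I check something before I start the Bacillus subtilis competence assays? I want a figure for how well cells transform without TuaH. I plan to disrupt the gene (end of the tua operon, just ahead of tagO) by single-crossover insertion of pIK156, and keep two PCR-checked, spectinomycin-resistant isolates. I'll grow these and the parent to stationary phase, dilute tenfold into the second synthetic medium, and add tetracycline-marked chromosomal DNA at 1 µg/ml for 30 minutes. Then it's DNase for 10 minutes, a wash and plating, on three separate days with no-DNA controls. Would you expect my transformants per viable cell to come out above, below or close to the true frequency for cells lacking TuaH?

A single crossover within tuaH puts the whole plasmid into the gene, which can cut off transcription running on downstream. That makes me think about tagO, since less TagO would mean less wall teichoic acid and could depress transformation. But tagO would have to depend on tua readthrough, and it has its own promoter. It supplies teichoic acid synthesis during ordinary phosphate-rich growth, when the tua operon is largely off, and your insertion leaves that promoter in place. So I'd expect your transformants per viable cell to come out close to the true frequency for cells lacking TuaH. Report both isolates relative to the same day's parent, since competence varies between days.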